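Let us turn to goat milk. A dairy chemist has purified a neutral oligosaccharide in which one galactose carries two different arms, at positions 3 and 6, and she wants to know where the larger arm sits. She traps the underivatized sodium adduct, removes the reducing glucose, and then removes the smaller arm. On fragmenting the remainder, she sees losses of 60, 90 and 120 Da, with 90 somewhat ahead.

Most of you would pick the tallest peak and answer 1→3. But consider how she made that ion. A 1→6-linked hexose, ordinarily near 5:3.5:1 for these losses, can give about 4:6:1 when its 3-arm has just been cleaved off. No second isomer is needed. Reserve 1→3 for a 90 Da loss at least fivefold above each rival. She should reverse the cuts, removing the glucose last, and see whether 60 takes the lead. The evidence is limited and comes from branched mannose, so she should also check a known milk sugar.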